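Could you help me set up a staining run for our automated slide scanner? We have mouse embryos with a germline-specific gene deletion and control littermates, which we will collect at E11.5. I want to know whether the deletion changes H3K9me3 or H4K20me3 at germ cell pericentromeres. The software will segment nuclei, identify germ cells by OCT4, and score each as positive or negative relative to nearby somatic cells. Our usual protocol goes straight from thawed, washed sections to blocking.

In routinely fixed E11.5 sections, germ cells can look almost devoid of these marks while still carrying them, even as their somatic neighbours stain normally. Your scanner could therefore score both genotypes as negative and hide a real difference. More fixation preserves the signal, so add it on the slide.

1. Fix tissue from embryos of 44–47 somites for three hours in ice-cold 4% paraformaldehyde. Cut cryosections, since H3K9me3 is unreliable in paraffin.
2. Thaw the slides and wash off the embedding medium with PBS.
3. **Post-fix for 30 minutes at 37 °C**, then rinse in PBS. Using 4% paraformaldehyde again is reasonable. For each genotype, give an adjacent slide only ten minutes at room temperature, which is insufficient and will expose dependence on fixation.
4. Omit heat retrieval. Block with 2% BSA and 5% donkey serum in PBS for 30 minutes at room temperature.
5. Incubate overnight at 4 °C with antibodies to the mark and OCT4, then apply secondary antibodies and DAPI.
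6. Reserve fresh gonadal regions for drying-down nuclear spreads, pooling within genotype. Digest in a trypsin-like enzyme for six minutes at 37 °C and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain them.
7. Disable automatic exposure. Replace the yes-or-no score with mean intensities across whole nuclei and within above-background regions that coincide with dense DAPI. Germ cell pericentromeres cluster less, so small foci do not establish loss.

In control germ cells, expect somewhat reduced H3K9me3 and clearly reduced but detectable H4K20me3. Call a mark lost in the mutant only if post-fixed sections and spreads agree. The section evidence for this treatment is limited and qualitative, so inspect your paired slides before scanning the whole batch.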